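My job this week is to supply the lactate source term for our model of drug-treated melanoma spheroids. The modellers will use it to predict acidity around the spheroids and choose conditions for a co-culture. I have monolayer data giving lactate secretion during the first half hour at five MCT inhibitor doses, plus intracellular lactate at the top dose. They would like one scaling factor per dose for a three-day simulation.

Secretion at steady state equals net production, and my half-hour samples may precede that state. Retained lactate can push export back towards normal, so these factors could make the model badly underpredict acidity. I can't simply assume recovery either. Reports conflict, and output can remain depressed in breast cancer and osteosarcoma lines, so our melanoma needs its own check.

I'll collect 16-hour time courses in strongly buffered medium and use the slopes after any lag.

I also need permeability at each dose. With drug present, I'll load cells in 30 mM lactate for five minutes and withdraw it quickly while imaging intracellular pH (pHi). Permeability is the initial pHi slope times independently measured intrinsic buffering capacity, divided by [H⁺]in × 30 mM × 10^(pHi − loading pH). I'll repeat this on day three in case another isoform appears.

Finally, losing a tenth of a pHi unit can remove about a fifth of flux. I'll track pHi during treatment and build a drug-free flux–pHi curve by varying medium pH. The modellers will get separate permeability and pH dependences, so acidification isn't counted twice.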